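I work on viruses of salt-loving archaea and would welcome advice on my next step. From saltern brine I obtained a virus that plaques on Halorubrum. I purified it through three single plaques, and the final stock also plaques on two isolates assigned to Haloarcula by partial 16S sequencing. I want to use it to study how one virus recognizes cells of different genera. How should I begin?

Begin by finding out whether the same virus is growing on both genera. Even a stock purified three times can contain two unrelated viruses, and two specialists would explain your plates just as well as one generalist.

Extract DNA from the stock you plated and assemble the reads de novo. Go through every contig with substantial coverage, and look for mixed bases that could indicate close relatives merged into one assembly. Have that stock examined by electron microscopy too, under salt conditions that preserve the particles. Measure plenty of intact ones and see whether they fall into groups.

If you find two genomes and two tailed forms, compare the ratio of their tail lengths with that of their tape measure gene lengths. Agreement offers a tentative match, though it cannot help with tailless viruses or similar tails.

Next, design primers for each genome and test plaques from every host, including uninfected lawn controls. Confirm the hosts' genera as well, because partial 16S sequences can be ambiguous. If the stock is mixed, try separating the viruses on different hosts, then verify and retest them. Meanwhile, say only that the stock plaques on these isolates.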